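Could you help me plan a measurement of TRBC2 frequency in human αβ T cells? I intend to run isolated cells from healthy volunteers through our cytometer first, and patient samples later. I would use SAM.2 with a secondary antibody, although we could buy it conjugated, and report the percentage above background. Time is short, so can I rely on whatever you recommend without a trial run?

Stain TRBC1 with JOVI.1 alongside TRBC2, and validate the pair on several healthy donors. Among live, single CD3+TCRγδ− cells, you want two distinct clusters with few double negatives or double positives. Make sure JOVI.1 stays bright in the mixture and each secondary binds only its intended primary.

Your single gate could undercount, because indirect SAM.2 scores fewer cells than JX1.1. If double negatives are plentiful beside a clean TRBC1 cluster, compare clones and take the clearest. Report positives out of all αβ T cells.

You can rely on the logic without a trial: nearly all healthy αβ cells carry one chain, background controls cannot show missed positives, and normalizing to single positives leaves bias.

Reagent performance does need a trial, since results differ between labs. Whether titrated, conjugated SAM.2 undercounts is unsettled, as is the ranking in patients.

Inferring TRBC2 from TRBC1-negative cells is a fallback only for healthy samples with two clean peaks, as TRBC1 alone sometimes misleads in patients. Run the healthy pilot now, and validate on patient material before reporting it.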